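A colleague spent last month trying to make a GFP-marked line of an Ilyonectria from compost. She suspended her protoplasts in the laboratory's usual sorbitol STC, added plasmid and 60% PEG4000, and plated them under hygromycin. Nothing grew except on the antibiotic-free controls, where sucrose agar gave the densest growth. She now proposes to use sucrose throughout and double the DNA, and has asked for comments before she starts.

Put mannitol in both the STC and the PEG solution, and bring the PEG down to 40%. Ilyonectria can give dozens of transformants in mannitol where sorbitol or sucrose gives next to none. Her dense sucrose plates show only good regeneration, and extra DNA is unlikely to rescue an unsuitable buffer.

For the STC, she should warm 20 g mannitol with 0.735 g CaCl₂·2H₂O and 5 mL of 1 M Tris-HCl (pH 8.0), adding water to 100 mL. The PEG4000 is made up in this buffer. Both bottles need checking for crystals, as the mannitol is close to its solubility limit.

Protoplasts should come from 72-hour mycelium, treated at 30 °C for 2–3 hours in 0.7 M NaCl containing driselase (20 mg/mL) and lysing enzyme (10 mg/mL). Younger cultures yield fewer, and the driselase is essential.

Each reaction takes 10 µg plasmid and 200 µL of protoplasts at 2 × 10⁷/mL in STC. After 30 minutes on ice, she should trickle in 1 mL of PEG solution and allow 30 minutes more. The cells then rest overnight at 20 °C in TB3 (per litre, 220 g mannitol and 3 g each of yeast extract and casein hydrolysate) before being embedded in TB3 agar with hygromycin at 10 µg/mL. Colonies go on to 25 µg/mL and, after six subcultures, are compared with the wild type by PCR and fluorescence.

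Support for this recipe comes from a single laboratory, so she should check it on her isolate. That means testing all three sugars against 20%, 40% and 60% PEG in triplicate, with identical cells, DNA and agar, and ranking them by transformants. Changing only the sugar while staying at 60% could make all three look hopeless. An extra set with 1.10 M sucrose would match the molarity of the other two.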